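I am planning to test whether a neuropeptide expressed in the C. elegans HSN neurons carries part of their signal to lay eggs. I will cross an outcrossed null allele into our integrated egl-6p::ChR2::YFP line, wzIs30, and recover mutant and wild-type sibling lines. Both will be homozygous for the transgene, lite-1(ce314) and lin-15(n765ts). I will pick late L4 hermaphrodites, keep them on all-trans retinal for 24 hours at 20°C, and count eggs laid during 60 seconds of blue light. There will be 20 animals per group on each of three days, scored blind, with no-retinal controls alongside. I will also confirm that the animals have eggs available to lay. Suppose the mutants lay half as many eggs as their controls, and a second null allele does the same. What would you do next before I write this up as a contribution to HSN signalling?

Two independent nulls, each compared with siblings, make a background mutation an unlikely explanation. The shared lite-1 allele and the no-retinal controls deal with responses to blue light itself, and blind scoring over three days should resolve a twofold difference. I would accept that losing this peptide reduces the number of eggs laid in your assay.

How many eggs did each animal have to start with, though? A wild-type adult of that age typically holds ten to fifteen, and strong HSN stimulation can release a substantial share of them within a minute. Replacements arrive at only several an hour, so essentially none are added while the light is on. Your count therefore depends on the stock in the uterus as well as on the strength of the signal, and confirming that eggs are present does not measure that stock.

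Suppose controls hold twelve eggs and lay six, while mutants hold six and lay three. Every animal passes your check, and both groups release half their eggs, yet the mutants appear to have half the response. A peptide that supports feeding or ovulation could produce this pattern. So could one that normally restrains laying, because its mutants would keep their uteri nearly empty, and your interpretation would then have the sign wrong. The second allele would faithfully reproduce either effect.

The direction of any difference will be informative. Fewer stored eggs would suggest a supply problem, while retention would fit either a missing signal or badly formed HSNs. That last possibility matters for a reason found in limited experiments on this particular line, which your design alone would not suggest. Some wzIs30 homozygotes develop abnormal HSNs, whereas heterozygotes have normal-looking neurons and still respond well to light. The cause and the effect on egg counts are unknown. Sibling controls cancel the damage only if both genotypes are equally susceptible, and a peptide mutant may be more so. Both nulls could share that susceptibility.

Before writing, I would repeat the assay with one copy of the transgene. Mate mutant males homozygous for wzIs30 to mutant hermaphrodites lacking it, keeping lite-1 and lin-15 homozygous, and pick YFP-positive L4 progeny. Make the controls by the equivalent wild-type cross. Inspect HSN cell bodies, processes and vulval synapses in every genotype, and count uterine eggs just before illumination. If the deficit persists with normal neurons and comparable egg stocks, you have good grounds for saying that the peptide contributes to the HSN-evoked response.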